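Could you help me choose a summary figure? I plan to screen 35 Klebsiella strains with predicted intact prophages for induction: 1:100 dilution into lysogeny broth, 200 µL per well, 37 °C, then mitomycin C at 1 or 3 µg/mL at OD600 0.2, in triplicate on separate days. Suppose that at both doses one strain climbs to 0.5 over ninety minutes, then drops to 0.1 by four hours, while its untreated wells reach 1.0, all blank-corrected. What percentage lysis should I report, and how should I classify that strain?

Lysis is best measured from the treated culture's own peak, because that captures biomass that formed and then disappeared. Here that is (0.5 − 0.1)/0.5, or 80%. Comparing the endpoint with untreated wells gives 90%, but that figure also counts growth that never happened.

Mitomycin C is toxic in its own right, so it is reasonable to ask whether it could produce this curve alone. DNA damage generally stops division and makes cells filament, and those cells still scatter light even when dead. That gives slowed growth or a plateau. Your culture instead increases two and a half times, then collapses to half its starting density at both doses. This delay and extensive clearing are characteristic of SOS-triggered phage lysis, and they fit the predicted intact prophage.

For the figure, plot each strain's percentage fall from peak at each dose, showing the three days as separate points. Report this strain as showing 80% lysis by four hours at both 1 and 3 µg/mL, and classify it as inducible in your screen.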